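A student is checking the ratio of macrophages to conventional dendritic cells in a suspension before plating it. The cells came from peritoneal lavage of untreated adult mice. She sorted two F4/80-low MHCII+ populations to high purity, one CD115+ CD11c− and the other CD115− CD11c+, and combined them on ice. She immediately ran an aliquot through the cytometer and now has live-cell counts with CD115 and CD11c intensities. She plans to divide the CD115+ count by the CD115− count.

The calculation follows from which cells can contribute to each gate. Let M be the number of CD115+ CD11c− macrophages, C the number of CD115− CD11c+ dendritic cells, and D the number expressing both markers. Gating on CD115 gives the ratio (M + D)/C.

In whole resting lavage, D contains monocyte-derived macrophages together with apparent dendritic cells. One would then stain intracellular RELMα, measure the positive fraction p within D, and calculate (M + pD)/(C + (1 − p)D). The CD115 gate misplaces (1 − p)D cells, so its error arises entirely from the double-positive subset.

This suspension was assembled from the two single-positive populations. The sort excluded the double-positive cells, and immediate analysis on ice left little opportunity for markers to change. D is therefore effectively zero, and both expressions reduce to M/C whatever the value of p.

The student should go ahead and divide her live CD115+ count by her live CD115− count. Fixing an aliquot for RELMα staining would add nothing to the ratio, and she can plate the cells as intended.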